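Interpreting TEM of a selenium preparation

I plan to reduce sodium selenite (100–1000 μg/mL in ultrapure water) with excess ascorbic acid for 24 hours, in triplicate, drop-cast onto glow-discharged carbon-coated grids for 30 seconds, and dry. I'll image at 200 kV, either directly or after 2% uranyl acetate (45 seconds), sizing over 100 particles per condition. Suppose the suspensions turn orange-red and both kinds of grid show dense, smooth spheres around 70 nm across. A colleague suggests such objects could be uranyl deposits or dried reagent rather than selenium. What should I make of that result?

The spheres appear on grids that never met uranyl acetate, so stain deposits cannot explain them. Dried reagent is also a poor fit. Excess ascorbic acid should consume nearly all the selenite in 24 hours, and the remaining organic material and sodium salts would tend to leave faint films, irregular patches or crystals, unlike dense, smooth spheres of consistent size. The orange-red colour, characteristic of colloidal elemental selenium, also shows that particles formed in the liquid before anything dried. You can reasonably report selenium nanoparticles about 70 nm across. Take your size distribution from the unstained grids, where selenium gives ample contrast and no stain obscures the edges.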